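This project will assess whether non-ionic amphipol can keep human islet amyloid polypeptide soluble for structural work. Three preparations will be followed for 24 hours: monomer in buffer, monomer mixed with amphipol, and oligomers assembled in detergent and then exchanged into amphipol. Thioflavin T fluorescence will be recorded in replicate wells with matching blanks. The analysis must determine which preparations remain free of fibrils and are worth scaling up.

No preparation should be declared free of fibrils until electron microscopy agrees with its fluorescence. Aβ42 monomer can form abundant fibrils in this polymer with little signal, possibly because a polymer coat blocks the dye. Its detergent-formed oligomers, once trapped, are similarly dim but lack fibrils. Replication cannot separate these outcomes. The evidence is qualitative and limited to Aβ42 at pH 9, so we will test our peptide as follows.

1. We will analyze each order of assembly separately. Even a slight rise after adding polymer to monomer will count as possible extensive fibril formation. For trapped oligomers, we will confirm that assembly came first, polymer addition second, and detergent removal with adsorbent beads last.

2. Once the control has fibrils, we will sample all preparations together. Starting conditions will be about 15 μM peptide, one minute of adsorption on glow-discharged carbon grids, and 0.75% uranyl formate. We will compare fibril abundance across several fields and look for attached particles.

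3. We will image amphipol alone, because empty particles and trapped oligomers can both appear as spheres about 5 nm across. Images taken before detergent exchange will be read cautiously, since staining dilutes detergent and may distort oligomers.

4. A dim sample with abundant fibrils will be classed as dye under-reporting. A dim sample without fibrils will support suppression and proceed to size exclusion chromatography plus NMR or limited proteolysis to identify the soluble species.

5. For quantitation, we will pellet aggregates and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). We will also add polymer to preformed fibrils. A prompt signal drop would suggest interference, although no change would leave coating during growth possible. Both supplementary checks need validation for this mixture.

Until independent measurements agree, reports will state only that fluorescence was reduced, and scale-up will wait.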